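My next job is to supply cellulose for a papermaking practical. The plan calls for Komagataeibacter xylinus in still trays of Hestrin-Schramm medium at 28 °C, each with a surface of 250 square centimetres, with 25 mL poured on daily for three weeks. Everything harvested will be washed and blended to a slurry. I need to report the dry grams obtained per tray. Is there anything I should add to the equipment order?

The feed works out to 0.1 mL per square centimetre, or 1 mm a day. I know that this is enough to submerge a floating pellicle, so I should expect each tray to hold several unbonded sheets. If I had to deliver one thick slab, I would fix 1 mm stainless steel mesh at the starting surface before the first pellicle grew.

But all of this is going into a blender. Whether the sheets were ever joined has no bearing on their use as pulp, and I can measure dry mass just as well either way. Mesh would only give me something to peel the harvest off.

What I do need is complete recovery. I'll empty each tray through a sieve so that submerged sheets aren't missed, wash the cellulose, and blend it. Then I'll weigh the slurry, dry a weighed, well-mixed portion to constant mass, and multiply its dry fraction by the total slurry mass.

I'll leave the order as it is and feed the plain trays on schedule.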